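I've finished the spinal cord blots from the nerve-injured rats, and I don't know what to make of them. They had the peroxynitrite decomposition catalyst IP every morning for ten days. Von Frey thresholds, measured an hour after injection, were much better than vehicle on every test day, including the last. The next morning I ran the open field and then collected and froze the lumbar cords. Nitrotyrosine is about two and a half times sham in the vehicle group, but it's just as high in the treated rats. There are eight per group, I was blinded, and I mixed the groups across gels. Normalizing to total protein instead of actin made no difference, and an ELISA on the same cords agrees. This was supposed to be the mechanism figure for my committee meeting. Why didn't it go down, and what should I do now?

My best bet is timing. You measured behavior an hour after dosing, but apparently collected the cords about 24 hours after the last injection. If the catalyst acts for only a few hours, nitration could have rebuilt between doses. With your design and the ELISA agreeing, I'd trust the measurement and stop rerunning it.

The next possibility is that the drug acts in the nerve or dorsal root ganglia, since many of these catalysts enter the cord poorly. It could also relieve pain without shifting bulk nitrotyrosine, because it prevents new nitration but doesn't remove existing adducts. That matters most if treatment began after the injury was established.

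The quickest check is von Frey just before a daily dose, then at 1, 3, 6 and 24 hours. If allodynia returns by morning, you harvested after the effect had worn off. Look first at any predose thresholds you already have.

For the figure, repeat the regimen and collect vehicle and treated cords at 1 and 24 hours after the final dose, with shams and eight per group. If rats are limited, prioritize one hour. Move the open field to an earlier day, perfuse with cold saline, and freeze the ipsilateral dorsal horn, ganglia and nerve separately. A drop only at one hour supports timing, while a drop only in nerve or ganglia points to a peripheral site. If nothing falls, try dosing from the time of injury, and use intrathecal dosing to test spinal action. Leftover lysate is also worth testing for MnSOD nitration by immunoprecipitation, since total signal can hide changes in individual proteins.

For the committee, show both results with the dosing timeline. You can say that injury raises spinal nitrotyrosine, the drug relieves allodynia at one hour, and nitration is still elevated a day after dosing. The mechanism remains open, and the matched harvest is your next experiment.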